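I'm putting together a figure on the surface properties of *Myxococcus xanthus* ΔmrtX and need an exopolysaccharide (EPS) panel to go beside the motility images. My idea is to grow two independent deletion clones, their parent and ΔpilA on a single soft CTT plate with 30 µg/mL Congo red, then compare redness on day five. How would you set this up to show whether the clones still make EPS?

Use calcofluor white at 50 µg/mL or trypan blue at 20 µg/mL, and pour matching plates without dye. Your Congo red dose inhibits ΔmrtX more than its parent, although those other stains show no EPS defect, so the panel could make stunted growth look like EPS loss.

On day five, first verify that all four strains have grown comparably with and without dye. Only then judge ultraviolet fluorescence or blue color against the parent and ΔpilA. If both clones resemble the parent, caption them as having no detectable EPS defect.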